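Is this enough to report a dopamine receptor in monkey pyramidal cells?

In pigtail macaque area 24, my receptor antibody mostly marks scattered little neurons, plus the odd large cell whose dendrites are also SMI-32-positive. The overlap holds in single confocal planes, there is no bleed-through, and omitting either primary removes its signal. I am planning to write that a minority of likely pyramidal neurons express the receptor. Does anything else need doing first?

Accepted answer: Your controls support real overlap, but they cannot identify the cells. SMI-32 also stains some large multipolar neurons, probably interneurons, which could be every cell you found. Drop "likely pyramidal" until two checks are done. Reconstruct those cells from z-stacks, looking for a pyramidal soma and a dominant apical dendrite pointing toward the pia. Also repeat your exact receptor protocol alongside neurogranin in area 24, making sure the large cells still show up. Passing both justifies "pyramidal." Evenly radiating dendrites and no neurogranin overlap suggest interneurons, while mixed findings leave the question open.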